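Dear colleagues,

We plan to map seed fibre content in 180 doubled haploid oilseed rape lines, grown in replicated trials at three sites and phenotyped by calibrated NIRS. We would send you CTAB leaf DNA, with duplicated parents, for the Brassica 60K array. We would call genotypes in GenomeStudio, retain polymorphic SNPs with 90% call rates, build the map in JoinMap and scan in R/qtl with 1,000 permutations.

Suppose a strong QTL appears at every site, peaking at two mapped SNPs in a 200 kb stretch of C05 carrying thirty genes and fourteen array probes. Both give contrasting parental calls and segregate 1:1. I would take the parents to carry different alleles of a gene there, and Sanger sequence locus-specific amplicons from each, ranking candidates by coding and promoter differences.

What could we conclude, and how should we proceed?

A strong QTL at every site would be good evidence that an inherited difference affects fibre. NIRS can respond to seed colour and oil as well, but a calibration covering this material makes a wholly spurious peak unlikely. Duplicated parents and 1:1 segregation also argue against random genotyping error. With 180 lines, however, the support interval will probably extend beyond those 200 kb.

The larger question is whether both parents have the genes you intend to compare. Oilseed rape carries closely related A and C genomes, and deletions and exchanges between them are common. If one parent has lost this C05 segment, or replaced it with A05 sequence, a probe that binds both genomes can still give contrasting calls that segregate 1:1. A probe specific to C05 would instead fail in about half the lines, and your 90% filter would remove it.

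That makes the twelve other probes informative. They may simply be monomorphic or poor assays, which would be unremarkable. Poor assays, though, should not fail together in one parent and in exactly those lines inheriting its segment. If the segment is missing, your Sanger primers would either yield nothing or amplify the A05 copy, and you could end up ranking differences between subgenomes as though they were alleles, when the cause was gene loss or dosage.

I would conclude with good confidence that a locus linked to these markers affects fibre, while treating structural variation as a substantial, unproven risk. Run the mapping as planned, but before ordering primers, inspect unfiltered calls and raw intensities for all fourteen probes, their neighbours and the corresponding A05 region, grouped by QTL genotype. If you see coordinated signal loss or gain, confirm copy number in the parents by subgenome-specific digital PCR and rank candidates by what is lost or duplicated. If both segments look intact, proceed with Sanger sequencing, keeping genes across the support interval in contention.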